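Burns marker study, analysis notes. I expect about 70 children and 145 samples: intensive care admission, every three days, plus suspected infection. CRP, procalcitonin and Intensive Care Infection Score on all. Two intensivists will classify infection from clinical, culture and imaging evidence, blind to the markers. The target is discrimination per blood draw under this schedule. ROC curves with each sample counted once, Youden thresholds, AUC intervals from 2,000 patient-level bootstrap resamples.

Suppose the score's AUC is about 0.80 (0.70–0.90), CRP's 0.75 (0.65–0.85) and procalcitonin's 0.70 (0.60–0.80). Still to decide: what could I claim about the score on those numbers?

Following each draw through, I see it yield all three markers, receive an infection label assigned blind to them, and enter the curve once. Nothing drops out selectively between markers.

Children who stay longer contribute more draws, so I wonder about their weight. That would matter for a per-child claim, but the target is per draw under this schedule, making that weighting appropriate. With about two samples per child, domination by a few is unlikely, and resampling whole patients handles the correlation in the intervals.

At the last step, Youden thresholds chosen and assessed on the same data will flatter sensitivity and specificity, although they leave the AUCs untouched. Ranking the markers is also a separate question: gaps of 0.05 and 0.10 need intervals for the paired differences, calculated within the same bootstrap resamples. Overlapping individual intervals cannot settle that.

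I would claim that the score shows moderate to good discrimination of clinically adjudicated infection per blood draw in burned children under this schedule, with an AUC of 0.80 (0.70–0.90). It is numerically the highest of the three, but these numbers alone establish neither superiority nor equivalence, and its threshold remains provisional until validated.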